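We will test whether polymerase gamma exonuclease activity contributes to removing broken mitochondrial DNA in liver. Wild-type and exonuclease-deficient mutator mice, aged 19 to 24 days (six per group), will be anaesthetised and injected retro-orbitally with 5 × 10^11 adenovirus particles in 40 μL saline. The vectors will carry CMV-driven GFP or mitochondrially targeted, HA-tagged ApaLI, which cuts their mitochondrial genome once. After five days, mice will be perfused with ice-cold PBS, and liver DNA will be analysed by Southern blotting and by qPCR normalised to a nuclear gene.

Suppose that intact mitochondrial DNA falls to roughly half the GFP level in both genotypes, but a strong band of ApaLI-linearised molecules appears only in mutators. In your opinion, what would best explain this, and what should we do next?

My first question is whether enough virus reaches the liver. A retro-orbital injection enters the venous circulation, and the liver takes up adenovirus very efficiently. A weanling has roughly half a gram of liver, or around 5 × 10^7 hepatocytes, so the dose supplies roughly 10,000 particles per hepatocyte. Even if only one percent were productive, that would be ample. Failed delivery also couldn't explain a halving of intact mtDNA relative to GFP, so I can dismiss it.

Next I compare production with removal. At roughly a few thousand genomes per hepatocyte, losing half means that something like a thousand linear molecules have been made per cell. They would give a strong band if they survived. Expression should begin within about a day, leaving around four days for clearance. The similar loss of intact genomes suggests similar cutting, and although replacement synthesis could hide a modest difference, it is unlikely to account for a strong band against none.

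I also wonder about the linear mtDNA that mutators carry naturally. That species is about 11 kb, whereas a single ApaLI cut gives about 16.3 kb, and it would appear in GFP-treated mutators too. The blot can therefore tell them apart.

I think the best explanation is that ApaLI cuts in both genotypes, and that wild-type liver rapidly degrades the linear molecules through a process requiring polymerase gamma's exonuclease, while mutator liver clears them slowly. Next I would confirm comparable HA expression and quantify linear and intact molecules at roughly days 2, 5 and 10, looking for a transient wild-type band and measuring persistence in mutators. I would pair qPCR across the ApaLI site, which counts uncut genomes, with a distant amplicon that also counts linear ones. Junction sequencing would then show whether the lingering ends promote rearrangements.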